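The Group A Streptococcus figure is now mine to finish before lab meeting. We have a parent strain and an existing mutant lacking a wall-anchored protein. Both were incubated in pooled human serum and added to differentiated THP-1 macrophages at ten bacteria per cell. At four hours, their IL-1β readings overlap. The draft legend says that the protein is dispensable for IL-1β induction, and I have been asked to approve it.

The serum incubation catches my eye. Streptococcal surface proteins can hinder opsonic phagocytosis, so these macrophages may contain more mutant than parent, hiding a deficit per bacterium. That is only a possibility: labs disagree on whether IL-1β follows uptake of this organism, and opsonization can itself reduce release. I must check in our cells.

I will repeat the comparison with and without serum, confirming inocula and growth. A brief spin, 30 minutes of uptake and an hour of validated antibiotic killing will precede washing, lysis and counting colony-forming units (CFU). Uptake is 100 × intracellular CFU / inoculum CFU, which I will cross-check by differential staining. Parallel wells kept in antibiotics will provide four-hour IL-1β and survival, calculated as 100 × later CFU / initial intracellular CFU.

I will also vary the inocula to compare strains at equal intracellular loads within each condition. A deficit emerging there would support masking, whereas a deficit without serum would not establish it alone.

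Meanwhile, the legend will read, "Opsonized strains induced similar release at equal input; the protein's contribution remains unresolved."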